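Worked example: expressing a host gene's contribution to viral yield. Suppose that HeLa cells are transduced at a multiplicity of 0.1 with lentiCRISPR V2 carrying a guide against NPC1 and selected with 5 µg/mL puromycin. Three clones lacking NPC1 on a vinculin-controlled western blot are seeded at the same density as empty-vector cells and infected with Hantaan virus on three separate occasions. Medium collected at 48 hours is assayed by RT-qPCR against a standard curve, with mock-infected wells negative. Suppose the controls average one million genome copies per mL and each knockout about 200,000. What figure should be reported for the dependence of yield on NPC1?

RT-qPCR responds to viral RNA in the medium, whether it comes from infectious progeny, defective particles, damaged cells or leftover inoculum. Negative mock wells exclude contamination and cellular background, but they never received virus. If no progeny were made at all, infected wells could still show some input RNA. Similar carryover in both groups would shrink the apparent effect: a floor of 100,000 copies per mL would turn a true ninefold difference into the observed fivefold one. It could not create the difference, and ordinary washing after adsorption should limit it. A sample taken just after washing would show its size.

If NPC1 were irrelevant, the knockouts should scatter around the control value unless something else had changed. Individual HeLa clones do vary, but three independently landing at the same fivefold deficit is unlikely to be a clonal accident. Empty-vector cells account for transduction, Cas9 and puromycin exposure. The clones share a guide, so a common off-target lesion remains possible, but it would have to disable, in all three, another gene that matters this much to the virus. That is much less likely than an effect of the confirmed NPC1 loss, and re-expression would formally settle it.

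The ratio is 200,000 divided by 1,000,000, or 0.20. The figure to report is an 80% reduction in extracellular viral genome copies at 48 hours, equivalent to fivefold or 0.7 log10, in NPC1 knockouts relative to empty-vector cells. This describes genome yield, without establishing infectious titre or the step affected.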